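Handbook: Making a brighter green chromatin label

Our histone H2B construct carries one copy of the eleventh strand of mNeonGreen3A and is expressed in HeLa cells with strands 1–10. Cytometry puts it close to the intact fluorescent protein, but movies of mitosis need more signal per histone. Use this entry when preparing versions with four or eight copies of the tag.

1. Keep only positions 1–13 of each 16-residue strand. Four native copies are barely brighter than one, probably because they stick together. The final aspartate and two methionines contribute little to the fold, and the methionines join a predicted hydrophobic cluster.

2. Make variants ending in one or two added aspartates, with or without tyrosine replacing phenylalanine 12. Charge and polarity may keep repeats apart, although not every edit helps.

3. Build each variant and the native control as arrays on H2B, retaining five-residue glycine-serine spacers. Unfused arrays are dim.

4. Transfect a fourfold excess of marked large-fragment plasmid at constant total DNA, so that partner is plentiful. Express a reference fluorophore from the tag's transcript to correct for expression.

5. Rank the arrays by B, the median green-to-reference ratio in marker-positive cells. Ranking single tags can hide the defect.

6. Calculate the gain B(n)/B(1) using matching single tags. Compare B with intact protein too, because a weak single tag inflates the gain.

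7. Confirm an unchanged emission spectrum and inspect highly expressing cells, since long arrays can still aggregate.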